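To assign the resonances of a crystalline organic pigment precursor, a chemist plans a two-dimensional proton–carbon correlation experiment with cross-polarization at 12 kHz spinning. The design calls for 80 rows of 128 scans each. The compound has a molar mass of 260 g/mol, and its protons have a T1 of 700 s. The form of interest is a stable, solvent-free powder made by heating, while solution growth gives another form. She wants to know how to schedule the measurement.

Every row of a correlation map is built from CP scans, and every scan must wait for the protons to repolarize. Sensitivity per unit time is greatest at a wait of about 1.3 T1, so

total time ≈ rows × scans per row × 1.3 T1.

Here that is 80 × 128 × 910 s, or about 108 days. Halving the rows sacrifices resolution and still leaves nearly two months. Cutting the scans or the wait loses weak cross-peaks. Only T1 offers orders of magnitude, since at 1 s the same design takes about four hours.

Proton T1 in a rigid crystal is long because little motion is available to drive relaxation. Copper(II) supplies fluctuating electron fields, and energetic dry milling brings it into close contact with the crystallites. Proton spin diffusion probably does the rest. A T1 near a second is thus possible in the original polymorph, without any co-crystallization.

First record a powder pattern and put aside an untreated portion. For a copper mole fraction x, each mole of sample needs x/(1 − x) moles of salt, so the mass of anhydrous CuCl2 is sample mass × (134.45/260) × x/(1 − x). Taking x = 0.016 gives 2.1 mg for 250 mg. Ball-mill the two solids, with nothing else added, at 30 Hz for half an hour.

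Next, rerun the diffraction, and switch to softer milling of fresh powder if it reveals amorphization or a new phase. Measure saturation recovery on a logarithmic grid from 0.01 to 30 s, with a few much later points. Should recovery remain slow, use more copper or milling and recheck both pattern and linewidths. Finally, set the delay to 1.3 times the measured T1 and recalculate the booking.

This recipe is supported by just one system, and some solids degrade on milling or react with copper. Compare the strong carbon shifts with those of the reserved powder before trusting the assignments.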